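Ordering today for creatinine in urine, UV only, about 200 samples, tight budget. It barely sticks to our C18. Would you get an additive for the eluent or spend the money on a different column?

I'd get the additive, specifically HPLC-grade sodium octanesulfonate. Creatinine is positively charged in acid, so ion pairing retains it well on C18, and a simple isocratic run is enough. A 25 g bottle costs much less than a column, and 200 samples will use only around 5 g. Add creatinine standard to the order, plus a guard cartridge if you can afford it.

1. Prepare 20 mM phosphate containing 5 mM octanesulfonate (about 1.1 g/L), adjust to pH 3.0, and premix 95:5 with acetonitrile.
2. For a 4.6 mm column, run at 1 mL/min and 30 °C. Allow about an hour to equilibrate, until repeat injections agree. Add acetonitrile if retention is excessive, or increase the additive to 10 mM if it is too short.
3. Detect at about 220 nm, because the often quoted 234 nm maximum applies near neutral pH.
4. Mix thawed urine well, centrifuge, dilute 50-fold in eluent and inject 10 µL. Standards from 2 to 100 mg/L will cover most samples.
5. Try several different urines first, checking spike recovery and watching for late peaks that could land in the next run. During batches, inject a pooled urine every 10 to 20 samples to track drift.
6. Run on consecutive days to save equilibration time. When finished, flush out the salts with 10% acetonitrile in water before a stronger wash.

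The catch is that octanesulfonate is difficult to wash out completely, so use an older C18 that still gives good peaks and keep it for ion pairing.

If your only C18 must also serve other methods, or the instrument is shared with LC-MS, buy a bare silica HILIC column instead. Start with 85 to 90% acetonitrile containing 10 mM ammonium acetate, detect at 234 nm, and dilute the urine in that eluent before centrifuging.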